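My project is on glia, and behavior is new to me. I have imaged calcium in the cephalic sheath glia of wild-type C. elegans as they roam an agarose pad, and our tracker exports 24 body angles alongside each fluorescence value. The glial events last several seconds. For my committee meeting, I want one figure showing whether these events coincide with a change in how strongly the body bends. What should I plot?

Plot undulation and turning amplitudes separately, aligned on glial calcium peaks. They tend to trade off, so overall bending can look steady through a real change, and signed or phase averages may not reveal it either.

Obtain principal components from pooled postures that include runs and turns. Reconstruct each posture θ from the first two, giving u = (θ·e₁)e₁ + (θ·e₂)e₂. Your three panels are undulation, Σ|uᵢ|; turning, Σ|θᵢ − uᵢ|; and the total, Σ|θᵢ|. Average only forward crawling, since stops and reversals may carry other calcium signals. Widen the usual one-to-two-second comparison windows to fit your slower events.

Before presenting, verify that four components capture at least roughly 85% of the variance, that u travels as a wave, and that large turning values reflect curved paths and correctly traced bodies. This approach rests on evidence from a single neuron, so test any glial effect across worms, against time-shifted traces and with a calcium-insensitive fluorophore.

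Opposing deflections would suggest a gait shift without showing that glia cause it. Both panels may also be flat.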